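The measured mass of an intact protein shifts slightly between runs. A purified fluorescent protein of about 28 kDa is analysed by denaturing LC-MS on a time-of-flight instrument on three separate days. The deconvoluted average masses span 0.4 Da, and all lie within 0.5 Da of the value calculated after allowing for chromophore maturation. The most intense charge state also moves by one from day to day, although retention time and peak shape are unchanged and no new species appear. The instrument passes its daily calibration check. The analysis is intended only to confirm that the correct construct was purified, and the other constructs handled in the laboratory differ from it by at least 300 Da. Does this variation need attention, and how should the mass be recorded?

No, this variation needs no attention, and the construct is confirmed. A spread of 0.4 Da at 28 kDa is about 14 ppm, which is normal for a deconvoluted average mass from a time-of-flight instrument. Your nearest alternative construct is at least 600 times further away than your largest error.

The shift in the most intense charge state is also routine. Small differences in spray conditions and solvent composition move the charge envelope without changing the protein's mass.

For the record, I would include:

- The mean observed average mass, rounded to the nearest dalton, with the three individual values kept in your notebook.
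- The calculated average mass, stating the correction for chromophore maturation and whether the initiator methionine is included.
- The instrument, deconvolution software and settings, and the location of the raw files.

Suitable wording would be: "Identity was confirmed by denaturing LC-MS (observed average mass X Da, calculated Y Da with the mature chromophore). Measurements on three separate days were all within 0.5 Da of the calculated value."

For future preparations, one run is enough, with an acceptance window of about 2 Da either side. If you ever see an extra peak about 20 Da heavier in a GFP-type protein, it is usually the correct construct with an immature chromophore. This batch is ready to use.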